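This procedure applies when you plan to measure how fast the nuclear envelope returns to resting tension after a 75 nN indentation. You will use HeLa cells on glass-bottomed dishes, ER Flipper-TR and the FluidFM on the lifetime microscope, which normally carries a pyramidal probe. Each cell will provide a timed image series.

Fitting a decay from the moment of retraction is customary, but lifetime rises further when a pyramid withdraws.

1. Fix hold time and retraction speed, so that cells are comparable.
2. Image throughout the hold and immediately afterwards, to bracket withdrawal.
3. Subtract each cell's last in-contact envelope lifetime from its first after retraction. An increase beyond the hold's trend and noise must not be fitted as relaxation.
4. Allowing for greater nuclear deformation and puncture at lower force, mount a sharpened cylinder for recovery measurements, because it avoids the rise.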